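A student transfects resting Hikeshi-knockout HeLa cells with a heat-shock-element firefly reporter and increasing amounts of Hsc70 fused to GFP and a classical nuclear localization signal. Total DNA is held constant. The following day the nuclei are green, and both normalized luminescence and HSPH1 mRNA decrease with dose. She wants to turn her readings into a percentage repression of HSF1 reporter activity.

Light arises when HSF1 drives production of luciferase, which then works until it unfolds or is degraded. Near steady state, the background-subtracted signal is L = k × n × s × τ, where k is a detection constant, n counts transfected cells, s is synthesis per cell and τ is active lifetime.

This product can mislead when Hsc70 has no route into the nucleus. It then misses HSF1 and may prolong the life of cytoplasmic luciferase, pushing the signal upward. Her construct, however, carries a signal for importin-α/β, and the green nuclei confirm delivery. The chaperone is in its target's compartment, so the ordinary calculation applies.

Routine normalization removes n, giving a value Q. Dividing by the empty-vector value Q₀ removes k, and with τ roughly constant, Q/Q₀ ≈ s/s₀. Hence

percentage repression = 100 × (1 − Q/Q₀).

She should calculate this within each independent transfection and plot the mean and its uncertainty against dose. The falling endogenous transcript agrees with the light, and she can report dose-dependent repression.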